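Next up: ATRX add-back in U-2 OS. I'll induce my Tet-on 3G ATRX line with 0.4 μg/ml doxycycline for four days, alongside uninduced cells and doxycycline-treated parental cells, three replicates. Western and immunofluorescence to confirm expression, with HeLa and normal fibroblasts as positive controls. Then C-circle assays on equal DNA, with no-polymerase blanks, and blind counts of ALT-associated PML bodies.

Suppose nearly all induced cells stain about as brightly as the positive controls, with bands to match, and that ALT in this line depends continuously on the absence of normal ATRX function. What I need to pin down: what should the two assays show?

Both assays should fall in the induced cells. Expect a clearly weaker C-circle signal, fewer ALT-associated PML bodies per nucleus and fewer positive cells. Uninduced and doxycycline-treated parental cells should stay high and resemble each other, with no-polymerase blanks near background.

Since ALT here needs ATRX function to be continuously absent, restoring it should suppress ongoing activity. Four days allows roughly three divisions for existing C-circles and bodies to turn over or dilute, although some residual signal is likely. Nearly all cells express the protein, so few non-expressers remain to mask the drop.

Could the fall be an overexpression artefact? That would require ATRX well above its normal level, but the bands match HeLa and fibroblasts, and the staining shows that this holds cell by cell. The add-back is approximately physiological, and the parental control covers doxycycline itself.

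I'll express both readouts relative to uninduced cells within each replicate, and read a consistent drop as suppression of ALT by restored ATRX.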